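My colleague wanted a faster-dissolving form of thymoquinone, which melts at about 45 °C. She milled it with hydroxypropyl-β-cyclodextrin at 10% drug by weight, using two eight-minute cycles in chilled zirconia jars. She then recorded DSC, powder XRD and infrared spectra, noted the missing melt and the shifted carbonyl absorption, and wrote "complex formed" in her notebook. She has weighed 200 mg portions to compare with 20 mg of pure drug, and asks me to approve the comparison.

I would hold approval until she has measured drug content. Her portions contain 20 mg only if all the thymoquinone came through milling. Chilled jars still allow brief heating and shear at each impact, and a fragile, low-melting drug can lose tens of percent. Her instruments could return the same reassuring picture from a damaged batch. I do not know whether thymoquinone suffers this way, so no borrowed correction will serve.

She should extract three fresh portions and an unmilled blend, then quantify the parent compound by HPLC. Intact drug divided by powder mass gives the real loading. Dividing that by 0.10, with allowance for moisture, gives recovery. A low value calls for longer extraction and an assay of equipment rinses before she blames degradation.

If recovery is essentially complete, her 200 mg portions stand. For a small deficit, she should weigh 20 mg divided by the real loading. For a large one, she should try freeze-drying or spray-drying and check those products too, as heavier portions would add carrier and possible degradants to the comparison.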